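A genome analyst who sees extra sequencing reads over a gene's exons, but not its introns, naturally assumes that the extra copies lack introns. Yet complete copies give the same picture when their introns have diverged too far for short reads to align. The software omits what it cannot match.

A carbohydrate chemist can be misled likewise. Terminal galactose is scored by whether an enzyme removes it, but in zebrafish eggs it may be attached to a second galactose and resist a standard enzyme. The sugar goes uncounted while the usual control behaves perfectly.

In both cases, an unfamiliar version of something is recorded as none of it.

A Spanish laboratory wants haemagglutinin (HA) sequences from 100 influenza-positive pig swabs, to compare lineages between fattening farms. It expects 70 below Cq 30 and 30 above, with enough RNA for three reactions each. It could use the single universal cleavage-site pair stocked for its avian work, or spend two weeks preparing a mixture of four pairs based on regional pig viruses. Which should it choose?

A primer, like an aligner, needs sufficient resemblance, and an avian positive control, like the ordinary sugar standard, vouches only for its own kind. Divergent swine HAs would go untyped, and farms could appear free of lineages that they carry. Longer reads rescue the genome analyst, but no sequencer can read a product that never formed.

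The mixture is the better choice. Universal HA primers can fail on most European swine swabs, strong positives included, probably through mismatch. Limited evidence suggests budgeting for only about 15 sequences that way. With lineage-matched primers added, allow for roughly 90% success below Cq 30 and one in six above, giving 63 + 5 = 68. Those rates count both methods together, so revise them after a pilot covering each lineage.

Prepare one pair each for avian-like H1, human-like H1, pandemic H1 and H3, spanning 180–230 bases across the cleavage site. Combine them at 0.2 µM per primer, run 45 cycles of one-step RT-PCR with annealing at 55°C, and gel-purify the products for sequencing.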